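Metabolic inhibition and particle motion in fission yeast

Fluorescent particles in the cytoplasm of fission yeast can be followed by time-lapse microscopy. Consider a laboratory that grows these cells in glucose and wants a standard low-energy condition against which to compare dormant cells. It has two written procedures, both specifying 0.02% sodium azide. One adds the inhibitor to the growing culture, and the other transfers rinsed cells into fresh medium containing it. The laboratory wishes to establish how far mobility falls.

A concentration does not fully define an azide treatment. In budding yeast, direct addition lowers mRNP diffusion by roughly two thirds, whereas the same dose after a sugar-free wash lowers it by roughly one third. Direct addition also acidifies the cytosol more, which may account for the difference. The evidence covers few particles, and the protection given by washing is unexplained, so a new species requires its own comparison.

1. Split a log-phase culture, and keep the medium pH equal in all portions.
2. Add azide to 0.02% directly to the first portion.
3. Wash the second about five times in sugar-free medium, spinning for one to two minutes each time. Resuspend it in 2% glucose medium with 0.02% azide.
4. Prepare three controls: untreated cells, starved cells, and washed cells returned to glucose alone.
5. After 30 minutes, image every 0.5 seconds for one minute. Take the effective diffusion coefficient K as the slope of the ensemble mean square displacement over the first ten lags. Report 1 − K(treated)/K(untreated) for each procedure separately.
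6. Determine ATP by luciferase assay, cytosolic pH by calibrated pHluorin, and cell volume in every portion. These readouts are the basis for comparing treatments.
7. Titrate potassium sorbate to reproduce each measured cytosolic pH. Budding yeast in pH 5.0 medium reach about 6.4 with 2 mM and about 5.9 with 8 mM, but these values need recalibrating here.
8. Reproduce any shrinkage with NaCl, starting at 0.4–0.8 M, and confirm that ATP and pH barely move. Track particles in the sorbate and salt samples too.

If a matched control slows particles equally while preserving ATP, energy loss is not needed to explain the result. Finally, select one delivery procedure as the standard and record it alongside the dose. Any later change calls for running old and new procedures side by side.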